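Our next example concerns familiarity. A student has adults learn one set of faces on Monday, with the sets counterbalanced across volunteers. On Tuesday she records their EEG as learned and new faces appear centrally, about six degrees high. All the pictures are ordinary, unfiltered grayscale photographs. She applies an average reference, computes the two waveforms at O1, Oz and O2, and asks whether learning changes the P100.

Should she switch electrodes? With small, central high-pass faces, she should. Their response can be negative at her three sites while the collapsed average looks normal, although this varies among laboratories. She would then use PO7 and PO8 for everything, verify each condition's sign, and let the window pass 140 milliseconds if needed, without presuming which peak comes first or stands tallest.

But her photographs are unfiltered, so neither condition isolates fine detail. She checks that both waveforms peak positively, keeps her electrodes, and compares learned with new faces as usual.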